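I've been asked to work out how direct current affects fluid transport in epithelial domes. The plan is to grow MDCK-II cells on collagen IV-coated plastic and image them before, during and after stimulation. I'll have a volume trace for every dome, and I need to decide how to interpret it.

Most people would start by calling any shrinkage outward transport. But a leak or collapse would give me that trace too. These domes deflate while the sheet crawls toward the cathode, and inflate where PI3K inhibition stops the crawling.

So I'll give 25 µM LY294002 for an hour at 37 °C beforehand and keep it in the perfusate. I'll image the neighboring monolayer and choose domes where it barely moves, with volumes hidden. Then I'll compare them with unstimulated, drug-treated domes and describe the difference as a volume response under PI3K inhibition.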